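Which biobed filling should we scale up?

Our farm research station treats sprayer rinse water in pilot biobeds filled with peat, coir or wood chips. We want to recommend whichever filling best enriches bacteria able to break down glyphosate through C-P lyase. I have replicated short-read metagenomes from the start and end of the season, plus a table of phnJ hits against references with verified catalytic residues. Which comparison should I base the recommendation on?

Compare the seasonal change in carrier fraction among fillings, but first establish that you are measuring carriers. Verified residues vouch for your references. They cannot guarantee that a fragment of 30 to 40 amino acids came from PhnJ. A filling that favors bacteria with lookalike proteins could win without enriching the pathway at all.

1. Add phnI and phnM, confirming that they accompany phnJ in relevant genomes. Watch for extra phnM copies.
2. Convert each to a fraction: hits / (gene length × mean copies per carrier × S), where S is mean hits per length across several universal single-copy genes.
3. Look for ratios near one within each bed, allowing for counting noise and the spread among those single-copy genes.
4. List best-hit taxa by gene and filling. Distrust groups plentiful for one subunit but absent for another, and recompute with groups common to all.
5. Run your comparison once per gene.

Name a winner only if all three support it. Failing that, present every result and lean cautiously on the lower, taxonomically sensible values. Measure glyphosate removal before building, because gene counts show only capacity.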